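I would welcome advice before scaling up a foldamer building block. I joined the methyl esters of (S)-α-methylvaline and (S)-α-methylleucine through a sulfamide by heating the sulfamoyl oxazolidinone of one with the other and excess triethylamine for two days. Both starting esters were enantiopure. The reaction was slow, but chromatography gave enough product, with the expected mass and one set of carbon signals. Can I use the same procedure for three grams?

A hasty answer would reject your procedure because it combines heat and base, and cost you a route that works. Those conditions are a concern when an amino ester has an acidic hydrogen at its stereocentre. Removing and replacing that hydrogen is thought to invert the centre, producing diastereomers and doubled NMR signals.

Both of your esters carry a methyl group in place of that hydrogen. Their α-carbons cannot be deprotonated, so this pathway is closed however long you heat them. Your single set of carbon signals can be taken at face value, and there is no stereochemical reason to switch to a sulfamoyl chloride.

Go ahead with the same concentration, equivalents and temperature. Follow conversion by TLC or LC-MS, since hindered amines react slowly and the larger batch may take a different time. Wash out the base with dilute acid, wash with brine, and chromatograph as before. Record the usual proton and carbon spectra and mass, checking for leftover oxazolidinone, and then carry the material into your foldamer synthesis.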